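A component can seem unnecessary until the system is pushed. Cells deprived of the export protein SEC23A, for example, transport small amounts of cargo nearly normally, probably because a related protein copes. Only heavily loaded cells show a clear delay. Testing at low demand alone therefore underestimates what a component contributes.

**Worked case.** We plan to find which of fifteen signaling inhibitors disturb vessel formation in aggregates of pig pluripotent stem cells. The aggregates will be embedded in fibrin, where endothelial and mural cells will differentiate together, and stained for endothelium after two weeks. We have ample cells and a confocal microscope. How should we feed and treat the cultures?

The feeding choice sets the demands under which each pathway is judged. An inhibitor matches the depletion, and growth factor stimulation loosely matches the cargo, so one medium might make a necessary pathway look idle.

In established stem-cell vascular cultures, added VEGF and FGF2 change how networks arise more than their extent. Notch inhibition abolishes vessels only with these factors, whereas BMP inhibition does more harm without them. For pig aggregates this is a suspicion, so first check that networks form both in basal medium and with 50 ng/mL VEGF plus 20 ng/mL FGF2. If basal cultures fail, substitute the lowest workable supplementation. Then test every inhibitor in both, against medium-matched vehicles, and count hits in either.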